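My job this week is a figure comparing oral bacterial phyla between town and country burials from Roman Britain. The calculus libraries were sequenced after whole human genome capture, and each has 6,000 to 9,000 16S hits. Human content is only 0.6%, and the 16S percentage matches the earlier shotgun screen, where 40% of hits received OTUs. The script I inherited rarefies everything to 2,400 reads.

These libraries were captured, so that 40% may now be nearer 20%. Low human content and a steady 16S percentage do not protect OTU assignment. My forecast should be 16S hits × shotgun assignment rate × 0.5, or 1,200–1,800 reads. The script could discard every sample.

The halving is only a rough guide, so I will check it by processing several screened and captured pairs identically. Then I will reset the rarefaction depth from actual assigned counts and compare those pairs at that depth. Their phylum proportions should remain similar, which would keep the figure feasible.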